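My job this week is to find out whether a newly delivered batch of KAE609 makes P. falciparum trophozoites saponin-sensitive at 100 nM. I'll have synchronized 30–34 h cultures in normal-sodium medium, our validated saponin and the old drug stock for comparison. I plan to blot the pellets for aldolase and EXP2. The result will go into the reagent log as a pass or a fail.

Do I need a 1 µM lane as well? It matters when someone wants to locate a protein from what stays in the pellet. A cytosolic enzyme can be partly retained at 100 nM, even with aldolase gone, and then wash out entirely at 1 µM. For a location question I would compare 0, 100 nM and 1 µM and read the answer from the highest dose.

But the log only asks whether this batch sensitizes the parasites. I am assigning no leftover protein to any compartment, and drug-dependent aldolase loss is exactly the response I need to see. The ordinary assay answers that.

I'll set up vehicle, old stock at 100 nM and new stock at 100 nM, each with 1 × 10^7 infected cells for 2 h. Then I'll apply 0.05% saponin, wash twice in PBS and blot. If the vehicle pellet keeps its aldolase, both drug pellets lose it and EXP2 stays in all three, I'll record a pass and put the batch into use.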